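To count the T cells that recognise a particular antigen, immunologists use probes that stick to their receptors. In tumors, after vaccination against a self antigen, these probes can find fewer cells than a test of their response does, probably because impaired cells have too few or too weak receptors. So a low count can mean that cells have become hard to see.

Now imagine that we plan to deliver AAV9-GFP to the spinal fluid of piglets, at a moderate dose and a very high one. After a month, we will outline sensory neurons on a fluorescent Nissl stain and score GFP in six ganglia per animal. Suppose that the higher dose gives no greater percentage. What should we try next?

Notice that we too would be recognising cells by something that their condition might alter. The Nissl stain is our probe, and overloaded neurons may be our impaired T cells, though the mechanisms needn't be alike. If the high dose removed more positives from view, we might declare a ceiling on delivery and overlook an injury.

In mice given high intrathecal doses, some of the greenest neurons lack the Nissl stain NeuroTrace, and some neurons are replaced by nodules of satellite cells. For piglets that is a suspicion, which our slides can test. Go back to the GFP channel, find unoutlined cells with a neuron's size, shape and nucleus, and add them to both positives and total. That won't recover dead neurons, so also grade adjacent hematoxylin and eosin sections blind. If the suspicion is right, missed neurons or nodules should be commoner at the high dose. Look for both before changing the vector or injecting more.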